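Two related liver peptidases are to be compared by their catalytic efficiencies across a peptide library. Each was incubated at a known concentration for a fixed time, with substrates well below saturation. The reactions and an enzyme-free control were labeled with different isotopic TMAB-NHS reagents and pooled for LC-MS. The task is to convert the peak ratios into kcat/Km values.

Start with an amount A of peptide. After time t at enzyme concentration E, the surviving fraction is S = exp(−Et × kcat/Km).

Labeling then removes a further fraction f, because reagent impurities can iodinate Tyr and His and cyanylate Cys. Each tag preparation has its own f. The unmodified peaks are thus proportional to AS(1 − f_enzyme) and A(1 − f_control), giving the ratio:

R = S × (1 − f_enzyme) / (1 − f_control).

The direct estimate, kcat/Km = −ln(R)/(Et), therefore holds only when the two losses match. Otherwise, a difference between tags becomes an apparent difference between enzymes.

Since f depends on the peptide, no common normalization factor cancels it. Since R comes from unmodified peaks, deleting modified ones changes nothing. The dependable solution is to use peptides with no susceptible residue.

Accordingly, search for iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da), but omit every Cys-, Tyr- or His-containing peptide regardless of detection. Calculate efficiencies from the rest. The size of f must be established locally, and omission remains the default unless identical untreated aliquots yield equal channels with negligible side products.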